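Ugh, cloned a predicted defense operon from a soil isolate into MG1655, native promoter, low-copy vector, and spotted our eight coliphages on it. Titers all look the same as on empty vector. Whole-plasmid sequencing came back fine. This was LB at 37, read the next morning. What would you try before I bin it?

I'd try more phages first. Many defense systems stop only a narrow set, so eight negatives say little, especially if several are relatives. Borrow a diverse panel such as the BASEL collection, or isolate a dozen from sewage. If the soil isolate is distant from E. coli, though, a silent promoter becomes my top suspect.

RT-qPCR on the first and last genes, with a no-RT control, is the quickest way to separate those. If there's little transcript, put the operon behind an arabinose promoter with a good E. coli ribosome binding site and try 0.002, 0.02 and 0.2%. Watch growth without phage, since a sick host can mimic protection. Also check the source contig for a neighboring gene you may have left out, which sequencing the plasmid wouldn't reveal.

Meanwhile, repeat the spots at 25 and 30 degrees, because proteins from soil organisms may work poorly at 37. Use tenfold dilutions down to single plaques, and look as soon as the lawn appears as well as the next morning. Smaller or more turbid plaques can indicate defense even at the same titer.

In parallel, test all eight in liquid, since plaques can still form when each infection yields fewer progeny. Use MOIs of about 0.01 and 5 against empty vector. At low MOI, sample once the control phage has multiplied at least a hundredfold but before it plateaus, and titer the supernatants on plain MG1655. Reproducibly lower yield or delayed collapse picks up protection that spots can miss, while arrest or lysis with few progeny at high MOI hints at abortive infection. Include a known defense system if you can borrow one.

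If it's expressed and still does nothing in either assay, move it to a tractable relative of the isolate with that host's phages, as it may need a partner E. coli lacks. Failing that, I'd freeze it and move on.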